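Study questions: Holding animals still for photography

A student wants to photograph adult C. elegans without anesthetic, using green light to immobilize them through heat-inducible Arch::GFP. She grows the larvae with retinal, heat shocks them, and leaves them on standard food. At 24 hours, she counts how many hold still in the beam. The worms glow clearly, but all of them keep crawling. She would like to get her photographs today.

**1. Most people would first pick brighter worms. Will that help?**

It will not, because Arch::GFP glows even without the retinal it needs for silencing.

**2. Why was the earlier feeding insufficient?**

Free retinal seems to dwindle within about 6 hours, whereas induced Arch takes about 12 to become fully effective.

**3. What should she do?**

She should feed retinal now for 3 hours and retest, which also checks these approximate timings. Next time, she should continue feeding for 24 hours after induction. Loaded Arch then works for at least another day.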